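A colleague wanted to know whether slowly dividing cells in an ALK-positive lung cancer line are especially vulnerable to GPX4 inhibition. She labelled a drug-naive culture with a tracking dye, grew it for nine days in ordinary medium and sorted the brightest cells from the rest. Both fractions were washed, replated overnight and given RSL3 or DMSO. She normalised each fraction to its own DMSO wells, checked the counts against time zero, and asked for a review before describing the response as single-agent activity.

Her analysis is appropriate. Washing and overnight replating become a concern when cells have been selected with a kinase inhibitor, because the target can stay suppressed in fresh medium and the next compound then acts in a hidden combination. These cells were obtained by sorting and had never received an ALK inhibitor, so there is no inhibition to carry over. The DMSO wells are valid untreated controls, and no recovery blots are needed. She should fit and compare the two curves across independent sorts and report the result as RSL3 single-agent activity.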